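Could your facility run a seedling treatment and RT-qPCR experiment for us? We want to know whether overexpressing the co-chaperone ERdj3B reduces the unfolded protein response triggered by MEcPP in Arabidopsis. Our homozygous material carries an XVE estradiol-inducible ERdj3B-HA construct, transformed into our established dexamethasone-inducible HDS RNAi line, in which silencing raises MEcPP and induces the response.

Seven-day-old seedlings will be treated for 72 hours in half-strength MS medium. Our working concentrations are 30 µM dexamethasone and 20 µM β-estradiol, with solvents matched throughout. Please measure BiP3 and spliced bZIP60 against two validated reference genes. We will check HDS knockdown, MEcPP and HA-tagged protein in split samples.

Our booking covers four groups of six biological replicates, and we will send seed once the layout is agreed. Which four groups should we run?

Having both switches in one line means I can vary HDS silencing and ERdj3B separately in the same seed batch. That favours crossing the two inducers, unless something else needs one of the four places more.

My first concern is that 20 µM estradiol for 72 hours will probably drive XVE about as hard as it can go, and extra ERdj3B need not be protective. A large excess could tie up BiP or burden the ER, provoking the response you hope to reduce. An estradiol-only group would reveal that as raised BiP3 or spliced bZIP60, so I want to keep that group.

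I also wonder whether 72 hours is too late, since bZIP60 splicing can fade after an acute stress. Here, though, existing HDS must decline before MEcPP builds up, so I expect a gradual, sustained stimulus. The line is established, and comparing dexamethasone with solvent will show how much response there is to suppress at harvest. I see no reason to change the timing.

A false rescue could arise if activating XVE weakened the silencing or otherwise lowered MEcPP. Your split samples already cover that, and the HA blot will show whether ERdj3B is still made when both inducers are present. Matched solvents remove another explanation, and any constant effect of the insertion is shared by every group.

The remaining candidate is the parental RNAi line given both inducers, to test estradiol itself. Without it, could I tell extra ERdj3B from three days of 20 µM steroid? In the new line, the two always arrive together. If estradiol dampened the response downstream of MEcPP, both markers would fall, all your checks would pass, and we would wrongly credit ERdj3B. Estradiol alone would hardly reveal this, because unstressed seedlings have little response to suppress. I do not know that it happens, but it would mimic exactly the result you hope for.

That outweighs my wish for an estradiol-only group, since any net harm from excess ERdj3B during stress will still show. Induction is already established, so the solvent baseline can go too, although we will not learn how close the markers come to resting levels.

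Please send seed of both the parental RNAi line and the ERdj3B line. We will give each dexamethasone with and without estradiol, using six replicates per group. The evidence for ERdj3B will be a larger fall in log expression in the new line than in the parent, tested as the interaction between line and estradiol.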